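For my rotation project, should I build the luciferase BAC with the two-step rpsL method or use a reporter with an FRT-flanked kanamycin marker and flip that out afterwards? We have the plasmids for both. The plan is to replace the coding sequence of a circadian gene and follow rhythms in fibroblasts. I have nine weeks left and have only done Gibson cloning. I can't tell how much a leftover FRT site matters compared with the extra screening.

Use the FRT-flanked kanamycin marker. With nine weeks left, your time is better spent recording rhythms, and a single FRT site downstream of the reporter is very unlikely to affect them. The rpsL method needs a second recombination with counterselection, where spontaneous streptomycin resistance and BAC deletions can cost a beginner weeks. Flp excision is usually very efficient.

Put the luciferase ATG exactly at the native start codon, with the marker after the reporter's stop codon and polyadenylation signal. If you want to retain regulation through the native 3′ UTR, omit that signal and check that the remaining splicing won't trigger nonsense-mediated decay. Look at what you are deleting, too, because some clock genes have important intronic elements. Replacing only the coding part of the first coding exon is often safer. Destabilised luciferase generally gives sharper rhythms.

Amplify the cassette with 50-base homology arms, treat with DpnI, gel purify, and electroporate 100 to 200 ng into Red-induced cells. Select on chloramphenicol plus 15 to 25 µg/ml kanamycin. Include an uninduced control to reveal template plasmid carryover, a common source of false positives. Check both junctions, express Flp, and patch for kanamycin sensitivity. Then sequence the reporter and compare a digest with the parent BAC. Check beforehand that the backbone has no FRT site of its own.

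Allow three to four weeks for construction, and use the waiting time to practise recording with an established Per2 or Bmal1 reporter. Synchronise confluent fibroblasts with 100 nM dexamethasone for one to two hours, then record for about five days in sealed dishes with 0.1 mM luciferin. BAC delivery may be your real bottleneck, so use fresh, endotoxin-free DNA and try transient transfection first, since stable clones may not fit your schedule.

I'd choose rpsL only if the scar would otherwise sit in a reading frame or known regulatory element, or if you later want point mutations in the promoter.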